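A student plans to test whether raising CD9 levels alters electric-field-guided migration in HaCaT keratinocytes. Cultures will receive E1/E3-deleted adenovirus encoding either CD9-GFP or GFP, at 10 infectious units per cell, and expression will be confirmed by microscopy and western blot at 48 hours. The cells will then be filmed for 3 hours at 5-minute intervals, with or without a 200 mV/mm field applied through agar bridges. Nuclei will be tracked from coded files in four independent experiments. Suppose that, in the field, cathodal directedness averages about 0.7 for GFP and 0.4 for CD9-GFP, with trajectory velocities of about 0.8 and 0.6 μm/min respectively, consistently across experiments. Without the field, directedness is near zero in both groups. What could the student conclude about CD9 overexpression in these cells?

Let's list what differs between our two groups besides CD9. Adenovirus could stress keratinocytes and alter their migration, but both groups receive the same replication-defective backbone, infectious dose and timing. Would that stress really cancel? Equal infectious units can hide unequal particle numbers, so the match may be imperfect. However, that mismatch would have to cut directedness by about 40%, which is unlikely at this modest dose when our infected controls still steer well at 0.7.

Next we can ask whether slower cells merely look less directed because tracking error matters more. At 0.6 μm/min, they cover about 108 μm of path in three hours, against 144 μm for controls. An error of a micrometre or two in nuclear position is far too small to explain the difference. Near-zero directedness without the field also argues against background drift.

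We can therefore conclude that overexpressing CD9, as a GFP fusion, weakens cathodal electrotaxis in HaCaT cells at 200 mV/mm without abolishing it. Directedness falls from about 0.7 to 0.4, and speed in the field falls by about 25%. Comparing the no-field speeds will tell us whether the slowing is general or field-dependent, while the mechanism and the role of endogenous CD9 remain separate questions.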